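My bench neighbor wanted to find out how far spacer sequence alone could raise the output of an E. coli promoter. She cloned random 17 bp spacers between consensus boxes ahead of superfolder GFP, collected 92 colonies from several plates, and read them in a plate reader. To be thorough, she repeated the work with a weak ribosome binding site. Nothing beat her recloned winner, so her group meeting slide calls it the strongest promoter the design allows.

That claim is premature. Such libraries can lose most variants before colonies form, and weak translation need not help if transcription does the damage. She should build 15 bp spacer and promoterless libraries alongside hers, in replicate, with matched DNA and cells. She should then divide her colony yield by each control's and sequence several dozen clones from each library. A deficit beyond replicate scatter, or motifs enriched over the promoterless control, suggests selection, and those motifs may actually dampen transcription. Meanwhile, her winner gives only a lower bound on the maximum.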